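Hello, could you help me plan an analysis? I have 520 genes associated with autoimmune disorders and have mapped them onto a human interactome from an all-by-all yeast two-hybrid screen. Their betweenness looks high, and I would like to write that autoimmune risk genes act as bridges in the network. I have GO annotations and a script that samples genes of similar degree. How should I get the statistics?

First find out whether other genes with the same jobs are also bridges. Your list probably favours immune signalling, which has its own wiring. Neither an all-by-all screen nor your degree script controls for that.

1. Choose several dozen broad GO process terms, counting ancestors and discarding electronic and interaction-derived evidence.
2. Keep annotated network genes only. Remove autoimmune and related inflammatory disease genes from the control pool.
3. Sample a set the size of your remaining list. For each term, square the difference between its gene count and yours, then add these up.
4. Try random one-for-one exchanges with the pool, retaining only improvements, until zero or 100,000 tries. Confirm a plateau. Separate quotas would fail because genes hold several terms.
5. Generate 1,000 such sets from fresh starts. Check their fit, terms per gene and overlap, then try finer terms.
6. At each betweenness quartile, take p as the fraction of sets at least as extreme. Show unmatched results alongside.

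High betweenness can survive matching. If yours does, write that it exceeds what annotated function predicts, without claiming causation.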